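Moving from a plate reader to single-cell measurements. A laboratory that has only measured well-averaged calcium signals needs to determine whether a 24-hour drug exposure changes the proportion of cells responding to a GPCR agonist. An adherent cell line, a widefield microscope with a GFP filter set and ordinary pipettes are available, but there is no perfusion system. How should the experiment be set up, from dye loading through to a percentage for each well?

Use Fluo-4 AM and pipette the agonist in during a continuous recording, with one agonist dose per well. Perfusion is unnecessary.

1. Seed a black, clear-bottom 96-well plate to reach 60 to 70% confluence at imaging. Treat with drug or matched vehicle for 24 hours, using at least three wells each.
2. Load with 2 µM Fluo-4 AM and 0.02% Pluronic F-127 for 30 to 45 minutes at 37°C, in HBSS containing calcium, magnesium and 20 mM HEPES.
3. Wash twice, leave 100 µL, and rest for 20 minutes at room temperature. Add 1 to 2.5 mM probenecid if dye leaks. Keep drug washout time consistent.
4. Image at 10x through the GFP filters at one frame per second, with low illumination and fixed settings that leave room for peaks. Aim for at least 100 cells, and alternate treatment groups.
5. Record 30 seconds of baseline, add 50 µL buffer, and record for 60 seconds. Add 50 µL of 4x agonist and record for two minutes. A final concentration near the EC50 reveals shifts in either direction.
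6. Finish with 2 to 5 µM ionomycin to identify loaded, viable cells.
7. Outline cells with Fiji or Cellpose, subtract background, and calculate ΔF/F0 for each, with F0 as its mean baseline.
8. Set one cutoff for both groups, starting around 0.2 ΔF/F0 for three consecutive frames and validating it against buffer-only wells. Score equal 60-second windows after buffer and agonist.
9. Divide agonist responders by ionomycin-positive cells and multiply by 100. Report the buffer percentage alongside, since the drug could change mechanical sensitivity.

Repeat on at least three days and compare groups paired by day. Record cell counts and peak amplitudes too, to catch toxicity or weaker responses. If the drug fluoresces green, use a red indicator with suitable filters, and if Fluo-4 is poorly retained, try Cal-520.

Practice first with fluorescein, pipetting gently against the wall, to confirm quick mixing without moving the plate.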